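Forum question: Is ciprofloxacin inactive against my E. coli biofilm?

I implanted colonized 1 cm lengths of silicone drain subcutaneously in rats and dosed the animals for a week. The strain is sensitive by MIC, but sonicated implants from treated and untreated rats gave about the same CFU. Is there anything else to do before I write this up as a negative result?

Best answer: Calling it inactive could blame the drug for a delivery problem. Buried drains have no blood flowing through them and clog with tissue and immune cells, which can protect the bacteria inside. Repeat with drains sliced open lengthwise before inoculation. In both groups, lay the exposed lumen downward against the tissue, and make sure it stays that way as you close. The evidence is thin, and ciprofloxacin may already get in adequately, so include unsliced drains too. A response confined to the opened ones would suggest that access was limiting.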